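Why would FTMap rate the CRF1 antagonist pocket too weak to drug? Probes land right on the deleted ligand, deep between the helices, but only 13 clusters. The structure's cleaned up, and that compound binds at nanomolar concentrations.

Most likely the cutoff is misleading you, and the mapping is fine. Thirteen clusters directly on the deleted antagonist is a successful prediction. The familiar threshold of 16 came from soluble proteins, and even on that scale 13 is borderline. It isn't a reliable pass mark for GPCR allosteric pockets, which often bind potent ligands at lower counts.

Cluster count also doesn't measure affinity. FTMap keeps only a few low-energy clusters for each of its 16 probe types, so sites compete for a limited total. In CRF1, the large extracellular cavity, the cytoplasmic face and surfaces normally covered by lipid can all draw probes away. The antagonist pocket is narrow and largely hydrophobic, and FTMap has no membrane model, while many of its probes are small and polar. A compound such as CP-376395 gains its potency from filling that space snugly and hydrogen bonding to Asn283, which the count captures poorly.

The quickest check is whether your hot spot ranks in the top three, numbered 0 to 2. Next, overlay the ligand and list every consensus site within about 5 Å of it. If a second one covers another part of the molecule, the pocket has been split, and you should sum their counts and rerank. Then rerun with the extracellular cavity and outer surfaces masked. A rise in the count supports competition from other sites, although the masked result can't be judged against the original threshold.

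If you're using 4K5Y, confirm that you submitted one receptor chain with no T4 lysozyme left in it, and map the other copies separately to see how much the count varies. Keep the ligand-bound side-chain positions, because minimizing the empty pocket can shrink it. For an independent opinion, use SiteMap or fpocket, and redock the antagonist, aiming for a pose within 2 Å of the crystal structure.

I'd keep this pocket and carry on. If it's a control for a wider search, also run FTSite, which groups neighboring hot spots, and shortlist intrahelical or intracellular pockets in either program's top three in any structure of the receptor. No lower count cutoff is established. A high rank only makes a site a candidate, so also judge it by enclosure and comparison with several known GPCR allosteric pockets.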